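A crystallographer who adds only zinc to an enzyme naturally assumes that zinc fills its metal sites. Yet manganese, probably from the bacteria that made the protein, can remain. Told that the atom is zinc, a refinement with occupancy left free can explain the missing electrons by making the site about four-fifths occupied. In general, a model can agree with the data despite a false premise, provided that some other quantity is free to be wrong.

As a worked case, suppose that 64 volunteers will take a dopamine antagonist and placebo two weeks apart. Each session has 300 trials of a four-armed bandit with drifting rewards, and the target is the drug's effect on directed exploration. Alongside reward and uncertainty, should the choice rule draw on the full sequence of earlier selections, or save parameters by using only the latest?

The economical rule declares what perseveration is, as the crystallographer declares the element, and the exploration weight corresponds to the occupancy. People repeat selections from several trials earlier, whose arms are still fairly certain, so the weight drops to explain them. A drug that reduces such repetition can thereby hide its own reduction of exploration. Unlike the metal's identity, this premise can be tested without further measurements.

Use the full sequence, because the latest choice alone may not capture perseveration. Begin each session with H = 0, and update all arms by H ← H + α(I − H), where I is one if chosen and zero otherwise. Make choice probability proportional to exp[β(μ + φU + ρH)], with expected reward μ and uncertainty U. For U, provisionally count the distinct other arms sampled since that arm was chosen. This can fit as well as Kalman uncertainty or better, but cross-validate both. Estimate drug shifts on β, φ, ρ and α, and read the answer from φ.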